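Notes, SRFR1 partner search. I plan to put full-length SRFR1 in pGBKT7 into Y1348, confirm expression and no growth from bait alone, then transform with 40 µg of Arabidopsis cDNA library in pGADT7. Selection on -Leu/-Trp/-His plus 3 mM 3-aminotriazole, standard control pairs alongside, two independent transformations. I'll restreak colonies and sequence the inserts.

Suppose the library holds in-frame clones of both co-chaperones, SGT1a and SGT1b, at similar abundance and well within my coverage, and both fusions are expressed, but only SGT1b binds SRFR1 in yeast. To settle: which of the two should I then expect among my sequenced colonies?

Let's follow a yeast cell that has just taken up a prey plasmid. It already contains the SRFR1 bait, whose Gal4 DNA-binding domain sits upstream of HIS3. Over the next few hours it recovers from transformation and makes the prey fusion. Once its histidine reserves run down, it can keep dividing only if it makes enough His3 to overcome the 3-aminotriazole.

If we give it SGT1b, the prey binds SRFR1 and brings the activation domain to the promoter. Selection at 3 mM is mild, so an ordinary two-hybrid interaction should sustain a colony. If we give it SGT1a, the activation domain is present but has nothing to hold it there. That cell may divide a few times before stalling.

Could SGT1a switch on the reporter anyway? It would have to bind the promoter, the Gal4 DNA-binding domain or something else stationed there, strongly enough to support days of growth and a restreak. Our bait-only control doesn't test this. However, SGT1 is a co-chaperone with no recognised DNA-binding domain, and merely associating with yeast chaperones would not target it to HIS3. We have no particular reason to expect that activity. A rare reporter mutation or a second prey plasmid could carry an SGT1a clone through, but only sporadically.

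We should therefore expect SGT1b, probably in both transformations, and no reproducible recovery of SGT1a. Other partners and some background clones may also appear. Retransforming the recovered SGT1b plasmid with SRFR1 and with empty pGBKT7 will confirm that growth depends on the bait.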